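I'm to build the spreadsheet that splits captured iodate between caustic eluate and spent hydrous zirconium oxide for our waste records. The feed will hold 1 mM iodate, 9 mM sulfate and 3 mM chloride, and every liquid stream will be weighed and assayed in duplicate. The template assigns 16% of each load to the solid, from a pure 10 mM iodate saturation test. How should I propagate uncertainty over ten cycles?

Flow-meter drift would be most people's concern, but weighing every stream removes it.

The weak entry is a coefficient imported from different loading conditions. When the mixture determines how firmly something sticks, such a coefficient carries a bias, which accumulates over cycles and escapes error bars based on scatter.

After ten equal loads, the template would put 1.6 loads' worth on a solid that probably holds very little, and understate the eluate accordingly.

Unstrippable iodate isn't a constant percentage, nor a constant amount per gram. It largely disappears with dilute feed containing sulfate, which may compete for the irreversible sites. I'll delete the 16% and calculate each cycle's retention on our own feed, as net uptake minus iodate released by a brief rinse and exhaustive 0.1 M NaOH stripping. Cycle one gets its own line, since it may retain more. I'll propagate the assay errors through those differences, and check the total against iodine measured on the spent solid.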